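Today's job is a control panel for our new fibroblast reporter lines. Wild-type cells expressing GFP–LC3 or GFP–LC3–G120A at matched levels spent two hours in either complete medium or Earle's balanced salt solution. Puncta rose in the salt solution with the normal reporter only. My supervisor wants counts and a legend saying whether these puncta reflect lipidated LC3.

With an unfamiliar stimulus, I would hesitate over a diffuse mutant, since the cells' own lipidated LC3 might mask its recruitment. That would call for both reporters in ATG5 knockouts. But two hours in salt solution is ordinary starvation, for which the lipidation requirement is established, so no extra line is needed.

I will count puncta per cell, subtract the complete-medium value for each reporter, and plot the differences. The legend will describe lipidation-dependent, starvation-induced puncta, with G120A as the negative control.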